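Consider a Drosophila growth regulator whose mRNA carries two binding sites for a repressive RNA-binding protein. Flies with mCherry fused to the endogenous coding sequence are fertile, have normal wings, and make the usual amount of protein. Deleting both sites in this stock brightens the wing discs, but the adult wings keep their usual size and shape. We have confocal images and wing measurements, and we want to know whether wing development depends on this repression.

Disc fluorescence arises from the number of molecules, whereas wing shape responds to their number multiplied by the activity of each.

Set normal abundance and native activity per molecule to 1. Let the deletion raise abundance F-fold, let the fusion have relative activity a, and suppose defects appear when total activity exceeds T.

The tagged parent has activity a. It looks normal whenever a suffices for development, and its blot says nothing about a. The tagged mutant has activity aF, and an untagged mutant has activity F. The tag therefore hides a real phenotype whenever

aF < T < F.

Normal tagged wings cannot distinguish this case from harmless overexpression. **We must make the same deletion in untagged flies and judge the wings there.** The procedure follows.

1. Edit each stock separately, since tag and sites are tightly linked, and retain both parents.
2. Remove each site precisely, and then both, to reveal redundancy. Deleting the entire UTR might lower F by removing positive elements.
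3. In tagged discs matched for stage and cell type, calculate F = (mutant signal − background)/(parent signal − background). Confirm similar mRNA changes in both stocks by RT-qPCR.
4. Try several temperatures, since severity may vary, and then grade all genotypes together. Weaker tagged defects at similar derepression suggest a < 1.
5. Probe a independently by measuring a direct target in both parents.
6. Test apparently dispensable sites without a parallel repressor, against that mutant alone. Maintain lethal combinations with a rescuing transgene and score offspring lacking it.

The inequality also shows why severe genotypes cannot validate a tag: with large enough F, both backgrounds exceed T. Agreement for a moderate allele is what justifies phenotyping tagged flies. Evidence for masking rests on one worm fusion, so its frequency in flies is unknown.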